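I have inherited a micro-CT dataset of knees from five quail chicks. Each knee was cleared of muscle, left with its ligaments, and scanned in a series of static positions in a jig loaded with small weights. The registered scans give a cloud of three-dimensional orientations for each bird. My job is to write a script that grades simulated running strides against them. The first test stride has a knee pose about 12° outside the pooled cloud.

Sharp scans tell me exactly where the jig put these knees, but a running chick may go further. Light weights and five individuals leave the same gaps as manipulation by hand, so a simple inside-or-outside test could fail real strides.

My script should chiefly report excess relative to variation among birds. It will compute the nearest-scan angle, arccos((trace(AᵀB) − 1)/2) for rotation matrices A and B, first for simulated poses and then for each bird against the other four. Alongside that, it will print individual endpoints, accompanying rotations, nearby scan counts and applied torques.

If 12° resembles those between-bird distances, the grade is "unresolved". Rejection requires overlapping bones, a separated joint or an implausibly large departure. I will run the simulations with both scanned and broadened limits.

I do not know how much these quail data understate living motion, and comparing birds cannot expose underloading common to all five. Heavier weights could probe that, provided I discard damaged preparations. Whole strides from live X-ray recordings would be the best check.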